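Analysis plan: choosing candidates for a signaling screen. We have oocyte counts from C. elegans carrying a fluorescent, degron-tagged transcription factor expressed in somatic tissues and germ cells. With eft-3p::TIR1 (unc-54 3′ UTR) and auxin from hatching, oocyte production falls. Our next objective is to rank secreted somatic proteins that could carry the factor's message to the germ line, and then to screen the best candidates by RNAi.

A hasty ranking could pursue a signal that does not exist, because this nominally somatic driver can also deplete germline protein. Evidence is limited and varies between laboratories, so we will check our strain first.

For each driver, we will measure germ cell fluorescence under our treatment and calculate retention as (test − untagged background)/(tagged no-TIR1 reference − untagged background). We will compare oocyte counts after germline-only (sun-1p), intestinal (ges-1p) and sheath (lim-7p) depletion. Ranking will proceed only if somatic depletion reduces oocytes while germline protein is preserved.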